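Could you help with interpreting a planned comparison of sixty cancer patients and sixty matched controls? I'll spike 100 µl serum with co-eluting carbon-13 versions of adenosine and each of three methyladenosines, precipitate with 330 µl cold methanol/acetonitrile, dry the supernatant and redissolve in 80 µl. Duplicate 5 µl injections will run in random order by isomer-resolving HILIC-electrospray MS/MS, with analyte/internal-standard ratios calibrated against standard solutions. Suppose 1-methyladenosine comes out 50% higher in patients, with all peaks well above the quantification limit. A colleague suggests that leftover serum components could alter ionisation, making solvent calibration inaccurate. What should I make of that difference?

I'll start with how much serum reaches the instrument. Each injection represents about 6 µl of it. Taking 1-methyladenosine as roughly 100 nM, that is about 0.6 pmol of analyte beside as much as 0.9 µmol of salt, plus phospholipids that survive precipitation. Chromatography separates much of this, but what co-elutes competes for droplet charge and surface, so suppression by tens of percent is believable and could differ between patients and controls.

What matters, though, is the ratio. The carbon-13 standard enters the same droplets at the same moment with essentially identical chemistry. If suppression halves the analyte signal, it halves the standard's too, and the solvent calibration still applies. To manufacture your result, patient serum would have to favour the unlabelled molecule over its labelled twin by 1.5-fold, whereas I would expect residual bias of roughly a few percent. The correction could fail if peaks sank into noise or saturated the detector, but yours are well above the quantification limit, and sub-picomole injections normally lie within the linear range.

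I also wonder about losses during preparation, particularly because 1-methyladenosine can rearrange to N6-methyladenosine. That is fast in warm alkali but slow compared with cold precipitation and an hour or two of gentle drying. The standard, added beforehand, also rearranges at the same rate and shares any precipitation or redissolution losses, so the 1-methyladenosine ratio survives. Resolving the isomers prevents their being counted as one another, and random order keeps drift over the 240 injections from tracking the groups.

I would read the difference as real: serum 1-methyladenosine is about 50% higher in these patients than in their controls. Your colleague is right that serum alters ionisation, but your co-eluting internal standards correct for it, so solvent calibration is appropriate here.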